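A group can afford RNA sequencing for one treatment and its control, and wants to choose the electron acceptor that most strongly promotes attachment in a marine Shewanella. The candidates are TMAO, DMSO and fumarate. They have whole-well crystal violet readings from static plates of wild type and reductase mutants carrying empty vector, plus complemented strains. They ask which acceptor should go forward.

The choice depends on what each reading contains. Cells attach as a ring, R, where medium meets air, and as a bottom film, B, where oxygen runs short. Dissolving everything measures R + B. If an acceptor multiplies only B by k, the observed ratio is

(R + kB)/(R + B) = 1 + f(k − 1), where f = B/(R + B).

A tripled bottom doubles the total when f is one half, but gives just 1.2-fold when f is one tenth. An empty plasmid can lower f by enlarging the ring. Noise or small ring changes could then decide the ranking. Since a sum cannot reveal its parts, new plates are needed.

1. Choose bottom response as the ranking measure beforehand.
2. Add plasmid-free wild type and mutants to the existing strains. These test the genes and expose shifts from the vector or selection, which cannot be predicted for this isolate. Grow static 200 µL cultures in flat-bottom wells with and without each acceptor.
3. Stain and dry. Before any solvent goes in, photograph from the side and below, and score both regions. This step matters most.
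4. If rings dominate or differ among strains, place 50 µL of 30% acetic acid on the bottom, avoiding the walls. Leave covered and unshaken for 15 minutes, then move it all into 50 µL of solvent in a fresh plate.
5. Extract the walls with 250 µL for 15 minutes and transfer 100 µL.
6. Read at 590 nm and subtract identically processed blanks. Multiply by dilution and extraction volume, which means 2 × 50 for B and 1 × 250 for R.
7. Compare treated-to-untreated ratios across strains for B, R and their sum.

This split extraction is untested. Check that it clears the bottom, spares the ring and adds up to parallel whole-well extractions, or else measure B by imaging. Sequence the treatment with the strongest reproducible, reductase-dependent bottom response in plasmid-free cells, and verify complementation by measuring the respiration product.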